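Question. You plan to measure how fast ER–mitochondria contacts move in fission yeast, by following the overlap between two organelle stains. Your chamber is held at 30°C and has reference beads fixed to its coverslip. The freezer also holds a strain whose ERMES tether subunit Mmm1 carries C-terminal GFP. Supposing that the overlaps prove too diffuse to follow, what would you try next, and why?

Model answer. Stage drift is the usual concern in tracking, but the beads allow it to be subtracted. Switching to the GFP strain, however, would mean trusting a marker's reputation in a setting where we haven't checked what it marks. Other populations may carry it, and their behaviour then enters the description of the intended one. The G42 mouse line, for instance, labels fast-spiking neurons in neocortex but slower-firing cells in piriform cortex.

Here, any Mmm1 clusters unattached to mitochondria would contribute speeds that belong to no contact. Whether they would raise or lower the estimate can't be predicted.

In budding yeast, C-terminally tagged Mmm1 forms such clusters, lacking other ERMES subunits, in about one cell in four, even when growth and mean counts seem ordinary. Their origin is unknown, so fission yeast needs its own test. I would image Mmm1 with a second subunit and a matrix marker, and record the fraction of unaccompanied foci. For speeds, I would follow endogenously tagged Mdm12 or Mdm34, keeping only tracks that stay beside a mitochondrion throughout the movie.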